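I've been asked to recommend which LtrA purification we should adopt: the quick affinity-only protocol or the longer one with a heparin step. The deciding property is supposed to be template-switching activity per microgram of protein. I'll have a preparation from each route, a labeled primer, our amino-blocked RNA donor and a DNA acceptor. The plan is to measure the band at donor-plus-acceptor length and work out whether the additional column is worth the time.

My recommendation will rest on what that band contains. LtrA can finish one donor and continue on another, at its end or internally, even when donors are amino-blocked. Such cDNAs can land at the size I'm measuring without containing any acceptor. I have no reliable figure for their contribution, so I can't assume that the brighter preparation is better at using the acceptor.

I'll therefore give each preparation two adjacent lanes, one complete and one with the acceptor left out. Any switched-length signal in the second lane is something other than acceptor switching. That holds whether the enzyme gets past the block or finds broken or unblocked donors.

If there is substantial background, I'll clone and sequence the bands from the complete reactions. I can then try multiplying each intensity by the fraction of reads with a donor-to-acceptor junction, although PCR and cloning might push that estimate up or down. Without sequences, I'll report maximum possible activities and name no winner. If both controls are essentially clear, I'll choose the protocol by intensity per microgram.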